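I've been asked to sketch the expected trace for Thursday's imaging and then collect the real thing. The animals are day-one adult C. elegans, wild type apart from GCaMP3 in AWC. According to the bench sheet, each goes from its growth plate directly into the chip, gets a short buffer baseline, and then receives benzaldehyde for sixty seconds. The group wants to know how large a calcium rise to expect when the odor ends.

I must base the prediction on feeding history, and for worms straight off a lawn that means drawing a flat line, with mean ΔF/F₀ near zero. It is tempting to draw the familiar removal peak a little smaller, but that would be wrong by about its whole height. The usual response depends on food deprivation, for reasons still unsettled. Not every lab finds the same thing, so I'll check fed against starved animals here.

To get a rise, I'll hold worms on a food-free plate first. I'll log the time from leaving food to stimulation, chip time included, and match it between groups. Since I don't know how long is enough, I'll pilot 0, 15, 30, 60 and 120 minutes on separate animals and keep the shortest interval that works reliably.

I also need odorless recordings, because prolonged starvation can increase spontaneous activity. In larvae that takes around two hours, though this tells me nothing about when adults begin responding to odor.

Each condition gets at least ten animals. I'll take F₀ from a fixed baseline window, compute (F − F₀)/F₀, and plot every animal's peak after removal beside the mean. Buffer-only switches get identical treatment, as even noise has a positive maximum.

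If the fed traces are flat, I'll look to starved wild types from the same session. A response there clears both the indicator and the odor delivery. Stronger odor is unlikely to rescue the fed group.

Should anyone add mutants, I'll run them in both states. Animals lacking CMK-1 respond even when fed, which could pass for greater sensitivity if I skipped the starved comparison.

My write-up will say only that a flat trace shows no detectable response. Fed worms may still smell the odor, and longer pulses, other neurons or a more sensitive indicator would each need their own comparison.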